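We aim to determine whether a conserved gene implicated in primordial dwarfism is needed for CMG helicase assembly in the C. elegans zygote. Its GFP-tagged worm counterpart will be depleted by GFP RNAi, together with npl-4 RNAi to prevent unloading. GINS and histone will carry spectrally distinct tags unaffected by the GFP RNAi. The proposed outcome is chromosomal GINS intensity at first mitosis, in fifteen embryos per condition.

The unit of analysis will be a whole movie, running from meiosis II through first mitosis. An endpoint would risk misclassifying the gene, since knockdown of SLD-2 can also reduce mitotic CMG, and SLD-2 is an activator that works downstream of GINS recruitment.

Embryos will qualify once loss of GFP is confirmed. Comparison groups will receive npl-4 RNAi by itself, with sld-2 RNAi, or with dnsn-1 RNAi to prevent assembly.

Should GINS be visible early and missing later in the same embryos, we will retire the proposed outcome. Our first stab at a substitute will be GINS on the condensed maternal chromosomes, provided it tells the two control depletions apart. We will also time decondensation. Our money is on DNA unwinding as its driver, but either defect can slow it, so timing will not decide the classification.

Delayed embryos lacking GINS will lead us to check licensing and, if that is normal, propose an assembly role. For delayed embryos that keep GINS through the delay, we will assay CDC-45 and early EdU, and report an activation role if CDC-45 is bound and synthesis is down.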